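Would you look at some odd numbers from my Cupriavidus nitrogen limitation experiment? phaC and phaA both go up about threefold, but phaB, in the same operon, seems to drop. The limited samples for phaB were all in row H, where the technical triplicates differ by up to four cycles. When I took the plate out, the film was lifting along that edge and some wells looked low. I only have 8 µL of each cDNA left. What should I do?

The phaB drop is almost certainly an evaporation artifact. Lifting film, low wells and a four-cycle spread make row H unusable, so discard all of those values, including the plausible ones. Your phaC and phaA results stand if their triplicates are tight and the reference wells stayed sealed.

Rerun phaB and your reference gene for both control and limited samples on one plate. To stretch the cDNA, dilute 4 µL of each to 20 µL and use 2 µL per reaction. That covers triplicates of both genes, plus phaC as a link to the first run, and leaves half your stock. Fivefold dilution costs about 2.3 cycles at the same template volume, so dilute less if your Cq values were near 30.

Use interior wells and fresh film, press firmly around the edges with an applicator, and spin the plate down. Running a water-filled plate first will reveal a bad film batch or lid without costing any sample. Aim for triplicates within 0.5 cycles.

I'd expect phaB to rise with its neighbors. If it still drops with tight replicates, check the melt curve, primer efficiency and specificity, since Cupriavidus necator has several phaB paralogs. Should the cDNA run out, remake it for all samples together from any stored RNA.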